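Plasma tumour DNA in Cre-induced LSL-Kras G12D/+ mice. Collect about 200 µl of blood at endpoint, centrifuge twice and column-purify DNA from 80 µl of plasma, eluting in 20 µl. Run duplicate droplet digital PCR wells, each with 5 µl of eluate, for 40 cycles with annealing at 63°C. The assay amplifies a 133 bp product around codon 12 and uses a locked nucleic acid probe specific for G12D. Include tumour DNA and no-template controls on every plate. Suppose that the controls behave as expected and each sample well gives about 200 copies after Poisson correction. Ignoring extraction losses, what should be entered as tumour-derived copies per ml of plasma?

I'll start with the arithmetic. Each well receives 5 µl of a 20 µl eluate, so 200 copies per well means 800 copies from 80 µl of plasma, or 10,000 copies per ml. The duplicates are averaged. To call those copies tumour-derived, though, I need the G12D sequence to be confined to the tumour.

In a patient that would be reasonable, because the mutation is somatic. In an LSL-Kras G12D/+ mouse, the mutation is already in the germline. Cre only removes the upstream stop cassette, allowing the allele to be expressed. Every nucleated cell therefore carries one G12D copy, and a 133 bp amplicon around codon 12 looks the same whether or not recombination has occurred. The probe can be perfectly specific and still count DNA from leukocytes, liver and every other normal tissue. Tumour DNA will be positive and the no-template wells negative either way, so neither control reveals this.

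Could that background be small enough to ignore? At one copy per diploid genome and roughly 6 pg per genome, 10,000 copies corresponds to about 60 ng of DNA per ml. That is plausible for total cell-free DNA in a sick mouse. Normal cells usually supply most plasma DNA, so they could account for most or all of this signal.

I would enter no tumour-derived value, marking it as not determinable with this assay, and record 10,000 copies per ml as total G12D allele, recombined plus unrecombined. To measure the tumour contribution, I would use the remaining eluate in a short-amplicon assay specific for the single loxP junction left after recombination, remembering that any non-tumour cells exposed to Cre can also contribute. Plasma from uninduced LSL-Kras littermates is the control to add, and it should be positive in the present assay but negative in the junction assay.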